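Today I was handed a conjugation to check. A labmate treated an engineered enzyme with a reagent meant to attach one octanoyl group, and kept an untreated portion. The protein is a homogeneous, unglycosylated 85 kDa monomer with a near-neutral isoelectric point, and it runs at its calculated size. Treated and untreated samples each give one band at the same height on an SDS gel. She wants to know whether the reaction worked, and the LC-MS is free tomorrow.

I should consider whether that gel tells me anything. An octanoyl group can give a visible shift: His-tagged E. coli GcvH runs faster on 12% SDS-PAGE once modified, so there I would quench in loading buffer and read the lower band as product. But GcvH is small and acidic, the sort of protein that binds SDS poorly and migrates out of step with its mass.

This enzyme is large, near neutral and runs where it should, so the ordinary mass argument holds. Adding 126 Da to 85 kDa changes it by about 0.15%, far below what the gel resolves. Matching bands are what I would expect whether the reaction succeeded or failed, and I have no reason to spend time chasing a doublet.

I will go ahead with intact mass. I will desalt both portions, acquire them under the same settings and deconvolute the spectra. A species 126 Da above the untreated protein will indicate one addition. I will also look for leftover starting material and further 126 Da steps that would indicate overmodification.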